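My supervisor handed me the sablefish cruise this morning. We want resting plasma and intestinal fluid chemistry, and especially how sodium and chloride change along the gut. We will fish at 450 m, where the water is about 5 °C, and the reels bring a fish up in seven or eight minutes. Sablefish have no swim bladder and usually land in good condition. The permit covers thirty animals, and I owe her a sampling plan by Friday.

The standard plan would be to dissect at the rail, but by then the sample may already be altered. Dragging a fish up that fast probably pushes seawater into its intestine. I would see high Na⁺, Cl⁻ and osmolality and low Mg²⁺ at the front, and could mistake the rearward decline in salt for absorption. Capture can raise plasma osmolality too.

So my resting estimates must come from recovered fish. Twenty-one will go straight into aerated seawater at 5 °C, and nine will be sampled aboard to show the capture effect. Since the minimum recovery is unknown, I will sample at ten, twenty and thirty-five days and see whether values settle. Feeding and handling stop at least four days before each date.

Both groups get the same procedure: I bleed, euthanise, record gut contents, collect each segment and spin out solids. My model needs group, segment, their interaction and a random effect for fish. Recovered gut osmolality should nearly equal plasma. Our tanks cannot reproduce the pressure at 450 m, so I will state that limitation.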